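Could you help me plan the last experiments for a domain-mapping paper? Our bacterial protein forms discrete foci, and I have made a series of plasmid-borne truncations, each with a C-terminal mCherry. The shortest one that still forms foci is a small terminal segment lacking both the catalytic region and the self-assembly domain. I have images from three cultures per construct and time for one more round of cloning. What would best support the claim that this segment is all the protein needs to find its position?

Most people would add an mCherry-only control and an inactivating point mutant, see diffuse signal from both, and declare the segment sufficient. Those controls show only that its sequence is needed. Although nominally monomeric, mCherry seems to associate weakly with itself in bacteria and could be substituting for your self-assembly domain. If foci require both the segment and tag pairing, both controls will still look perfect.

Spend your cloning round on changing how the tag associates.

1. Make the decisive construct, which is the segment fused to monomeric superfolder GFP. Verify lysine or arginine at residue 206, where the original has valine.
2. Build two partners that dimerize, using alanine at 206 in one and tyrosine in place of asparagine 149 in the other. Use the same linker and C-terminal position throughout. Two separate mutations guard against an effect peculiar to either.
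3. Prepare all three GFPs without the segment, plus the full-length protein with the monomeric GFP. The latter should localize without assistance.
4. Add a leucine zipper to a copy of the monomeric segment fusion, so you can test rescue by a different means of pairing.
5. Confirm intact proteins at comparable concentrations, because higher levels favor weak association. For each construct, examine about 100 fluorescent cells in each of three cultures and calculate the proportion with foci.

Let the pattern set your claim. A localizing monomeric fusion needs no added dimerizer, although the segment could self-associate. Localization confined to the dimerizing fusions, with diffuse free tags, supports "sufficient when dimerized," and zipper rescue strengthens that reading. Foci seen only with mCherry are tag dependent for an unknown reason.

Direct evidence for this artifact is limited, and pairing is inferred from the tags rather than measured. Avoid concluding that the native protein is a dimer, and test the segment's activity separately.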